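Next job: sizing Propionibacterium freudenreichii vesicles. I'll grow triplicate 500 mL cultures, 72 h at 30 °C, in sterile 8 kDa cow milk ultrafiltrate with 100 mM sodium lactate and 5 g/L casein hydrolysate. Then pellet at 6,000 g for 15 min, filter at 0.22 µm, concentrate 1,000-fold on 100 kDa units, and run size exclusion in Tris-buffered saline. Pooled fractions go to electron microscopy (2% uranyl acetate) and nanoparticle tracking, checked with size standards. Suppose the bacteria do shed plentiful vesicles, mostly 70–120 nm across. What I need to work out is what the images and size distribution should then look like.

Milk contains its own vesicles and casein micelles of similar size, and a 1,000-fold concentration would enrich any that were present. However, an 8 kDa membrane has pores only a few nanometres wide and excludes both. The added hydrolysate consists mostly of small peptides, so residual medium particles are unlikely to rival plentiful bacterial vesicles. Uninoculated medium processed identically would confirm this.

The size standards differ from the sample in scattering light much more strongly. Tracking derives diameter from diffusion, so the size calibration still transfers, but detection efficiency does not. The smallest, dimmest vesicles will be undercounted, and the hydrodynamic diameter includes surface material. Together these should shift the result upwards by roughly 10–20 nm, too little to change the overall picture. Vesicles of 70–120 nm also pass readily through the 0.22 µm filter and are retained at 100 kDa.

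The images should therefore show plentiful round or cup-shaped, membrane-bounded particles, mostly around 70–120 nm, with the cupping and some distortion caused by staining and drying. Tracking should give one main peak, with a mode of roughly 90–120 nm and a modest tail towards larger sizes. The two methods should broadly agree and fairly represent the bacterial vesicles.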